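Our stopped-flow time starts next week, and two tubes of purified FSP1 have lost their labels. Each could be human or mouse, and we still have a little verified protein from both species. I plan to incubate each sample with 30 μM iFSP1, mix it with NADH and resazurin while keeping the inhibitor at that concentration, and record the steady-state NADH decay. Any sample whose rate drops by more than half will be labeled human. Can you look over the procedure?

You could end up labeling a mouse tube as human. The species specificity of iFSP1 holds in cells, whereas purified mouse FSP1 can lose around two thirds of its activity at 30 μM. Approximate IC50 values are 13 μM for mouse and 0.33 μM for human, though they need confirming in your setup.

Record dose-response curves for both verified proteins on the stopped-flow instrument at fixed substrate concentrations. Test the unknowns at √(mouse IC50 × human IC50), likely about 2 μM after mixing. Assign each by comparison with the references: mouse should stay mostly active and human mostly inhibited.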